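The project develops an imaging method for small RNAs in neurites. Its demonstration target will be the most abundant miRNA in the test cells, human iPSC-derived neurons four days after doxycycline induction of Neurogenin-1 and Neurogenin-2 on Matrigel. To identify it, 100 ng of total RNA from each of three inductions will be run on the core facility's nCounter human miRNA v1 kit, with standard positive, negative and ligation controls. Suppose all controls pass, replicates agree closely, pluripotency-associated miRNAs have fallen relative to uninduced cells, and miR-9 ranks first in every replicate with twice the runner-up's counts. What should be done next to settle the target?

The decision requires a comparison between different miRNAs within one sample, so the question is whether a twofold lead in counts implies a lead in molecules. Chance and failed induction are poor explanations for the ranking. Three inductions agree, the controls pass, and the pluripotency-associated miRNAs have fallen. More replicates would only sharpen the same measurement.

The age of the culture deserves thought because cells four days into neurogenin induction are still changing. miR-9 is associated with progenitors and young neurons, and miR-124 could overtake it with maturation. However, the test cells are defined as day-four cells, and the agreement among inductions suggests that this stage is reproducible. A later reversal would not alter the choice. Likewise, total RNA mostly reflects cell bodies, but the criterion is abundance in the cells, and presence in neurites is something the imaging will examine.

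The conversion of molecules into counts is harder to dismiss. Each miRNA is ligated to a tag through its own bridging oligonucleotide and then hybridised to its own probes. Efficiency depends on sequence and on the exact 3′ end, and can differ between species by well over twofold. Such bias repeats faithfully in every replicate, while the ligation controls show only that the chemistry worked on the control sequences. It largely cancels when one miRNA is compared across conditions, which makes the pluripotency result credible, but it does not cancel in a ranking. miR-9 is biologically plausible, yet there is a substantial risk that a less efficiently detected species outnumbers it.

The next step is therefore one calibrated measurement on the same three RNA preparations. The top five or so candidates, plus miR-124 if it is not among them, will be quantified by RT-qPCR, each against a dilution series of its own synthetic RNA carried through reverse transcription in carrier RNA. The species with the most copies per nanogram will become the target, and miR-9 remains provisional until then.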